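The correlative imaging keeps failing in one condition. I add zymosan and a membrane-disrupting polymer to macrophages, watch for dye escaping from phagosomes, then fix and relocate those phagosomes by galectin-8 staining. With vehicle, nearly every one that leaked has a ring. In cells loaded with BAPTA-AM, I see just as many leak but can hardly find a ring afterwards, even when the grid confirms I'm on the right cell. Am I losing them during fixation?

Probably not. Your vehicle rings survive the same fixation, and BAPTA-AM can block galectin-8 recruitment while macrophage phagosomes still leak. Galectin-8 doesn't need calcium to bind glycans, but its recruitment appears to need a fast, local calcium signal. The mechanism is unknown, so confirm this with your polymer.

The quickest check is to co-stain for galectin-3, whose recruitment survives chelation, and score every phagosome that leaked, relocating them by brightfield or labelled zymosan. Galectin-3 rings without galectin-8 would suggest a selective recruitment defect. If both are absent, that defect is still possible, because galectin-3 favours extensive damage. The holes may also pass dye but exclude proteins, which you can test with co-loaded 40 to 70 kDa dextran. Match the interval between leakage and fixation, and try roughly 10, 30 and 60 minutes to catch delayed recruitment.

Then titrate BAPTA-AM and compare it with equimolar EGTA-AM and a low-affinity BAPTA analogue, checking buffering with a calcium indicator. EGTA binds calcium more slowly and should spare the rings. Ring loss with the analogue would point towards an off-target effect.

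If you still suspect fixation, follow fluorescent galectin-8 live and add fixative on the stage, though an overexpressed reporter may respond differently to chelation. If you can't express a reporter, compare PFA followed by saponin with cold methanol. Rings recovered by one method would suggest weakly bound protein is being extracted or masked.

Meanwhile, keep dye escape as your damage measure and report the fraction of leaking phagosomes that acquire a ring, separately for each galectin. Your failed runs may already contain the galectin-8 dataset.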